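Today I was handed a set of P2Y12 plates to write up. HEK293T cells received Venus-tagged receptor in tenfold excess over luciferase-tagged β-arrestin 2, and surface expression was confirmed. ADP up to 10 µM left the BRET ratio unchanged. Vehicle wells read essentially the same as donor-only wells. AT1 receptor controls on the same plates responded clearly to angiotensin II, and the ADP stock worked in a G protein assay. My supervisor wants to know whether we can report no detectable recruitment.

A nucleotide receptor in excess with a flat agonist curve makes me ask whether the arrestin was already bound. That happens with constitutively active receptors such as P2Y1, where high expression recruits arrestin without ligand and the receptor DNA must be diluted to reveal an agonist response. But bound arrestin produces BRET, so that explanation requires an elevated baseline.

Here the vehicle ratio minus the donor-only ratio is about zero. There is no basal signal concealing a response, and I have no reason to order a downward titration with an inverse agonist. The controls also show that the receptor reaches the surface, the ADP is active and the arrestin reporter works.

I will do the standard analysis. For each well I will divide acceptor emission by donor emission, subtract the mean vehicle ratio, and plot the difference with its uncertainty against ADP concentration, alongside the AT1 control. I will report no detectable ADP-induced β-arrestin 2 recruitment with these constructs in these cells, without extending the claim to native P2Y12.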